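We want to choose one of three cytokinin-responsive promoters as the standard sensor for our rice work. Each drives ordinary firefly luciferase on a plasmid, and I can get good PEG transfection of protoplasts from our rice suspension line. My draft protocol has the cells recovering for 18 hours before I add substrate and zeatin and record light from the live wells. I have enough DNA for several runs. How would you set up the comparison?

Cut the recovery to about 6 hours, add luciferin then, and give the hormone at hour 7. During an 18-hour wait, each plasmid makes luciferase without any stimulus. That stock probably swamps newly induced enzyme, so all three sensors could look poor even while the cells respond normally.

Because this timing was worked out in a single Arabidopsis line, begin by checking 4, 6 and 8 hours against overnight in rice. Judge by the gap between treated and mock wells relative to their scatter, however dim they are. A weak responder may need 8 hours.

For each construct, use equal total DNA, rest the cells near 25°C, and split them into four or more wells per condition. Supply 200 µM D-luciferin and collect an hour of baseline at 5-minute intervals, checking that paired wells match. Add 1 µM trans-zeatin or mock and continue straight away, for up to 10 hours. Compare the promoters on area under the curve after treatment, calculating both treated divided by mock and treated minus mock. If none responds, check a native cytokinin target by qPCR.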